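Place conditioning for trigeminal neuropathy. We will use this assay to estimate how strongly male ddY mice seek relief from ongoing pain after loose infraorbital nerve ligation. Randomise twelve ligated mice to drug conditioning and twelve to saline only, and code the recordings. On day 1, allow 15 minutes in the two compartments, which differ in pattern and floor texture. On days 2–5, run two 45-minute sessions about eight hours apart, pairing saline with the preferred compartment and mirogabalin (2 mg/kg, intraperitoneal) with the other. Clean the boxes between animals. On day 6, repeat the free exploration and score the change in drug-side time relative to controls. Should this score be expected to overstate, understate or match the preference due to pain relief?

Place conditioning was developed with healthy rodents and promptly acting rewarding drugs. Using it to measure relief assumes that the drug has little appeal without pain, that its effect is tied to one compartment, and that the animals can distinguish the compartments.

The first concern is that mirogabalin could attract mice by itself, through reward or by easing unease about the less preferred side. Saline controls remove habituation and regression to the mean, but would not remove this. To change the reading, it would have to produce a substantial share of the shift in pain-free mice. However, gabapentinoid reward is mainly a high-dose phenomenon, and 2 mg/kg is a low analgesic dose. A large contribution is unlikely, although these two groups cannot strictly exclude it.

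Timing is the second concern, since gabapentinoids act more slowly than classic rewarding drugs. Intraperitoneal absorption is nevertheless quick enough for relief to begin within a 45-minute session, and eight hours should allow most of a small dose to clear in a mouse. A late peak or slight carryover could weaken learning, but the score would still reflect the preference that relief actually produced.

The third concern is that infraorbital injury disturbs whisker sensation, which mice use to judge texture. They still feel the floor with their paws and have the patterns as an additional cue. Both groups are also ligated, so any injury-related dislike of a floor is shared.

The control-adjusted score should therefore approximately match the preference due to pain relief, with no substantial bias expected in either direction. It describes relief from this dose and schedule, and is not an absolute measure of ongoing pain. Sham-operated mice conditioned with drug or saline would confirm the dependence on injury, and would be expected to show little difference.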